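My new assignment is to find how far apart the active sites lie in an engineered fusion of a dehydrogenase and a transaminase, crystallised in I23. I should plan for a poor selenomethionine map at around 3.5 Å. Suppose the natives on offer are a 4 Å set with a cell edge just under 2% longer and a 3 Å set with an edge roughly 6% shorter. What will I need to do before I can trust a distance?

Crystals of one protein can end up with different cells as their solvent content and packing change. Each then samples the molecule's transform differently, which is why averaging density between them can improve phases. An isomorphous crystal largely repeats what I already know.

My instinct would be to take the sharpest native. Yet there is at least one two-domain protein whose cubic crystals punish that choice. A partner 1–2% longer in edge makes a domain identifiable, while the sharper one, about 6% shorter, is reported to give no interpretable map. I will have only weak phases, a crude mask and a guessed operator, so the close cell goes first.

To begin, I will confirm that the 4 Å set is non-isomorphous, highly redundant and strong in outer-shell I/σ, since the benefit is only known for such data. I23 allows alternative indexing, so I must also index all the sets consistently.

Then I will average with the 4 Å set. I cannot assume my fusion obeys the same rule, so I will repeat the run with the 3 Å set and with no partner, changing nothing else, and compare connectivity. If neither partner helps, I recheck indexing, hand, mask and starting phases before suspecting a flexible linker. Otherwise I take the better map.

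If that is the close-cell map, I should be able to assign the domains, though one may fit poorly. I will cut out each domain's density and search the 3 Å data with them separately by molecular replacement. A well-modelled domain should be placed clearly. For a poor one, density offers a borderline hit that rough coordinates can miss. I will try a top hit near Z = 6 if its rotation and translation bring it close to the confident solution.

I will build only if the combined phases show both domains clearly, and take the distance from the finished 3 Å model.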